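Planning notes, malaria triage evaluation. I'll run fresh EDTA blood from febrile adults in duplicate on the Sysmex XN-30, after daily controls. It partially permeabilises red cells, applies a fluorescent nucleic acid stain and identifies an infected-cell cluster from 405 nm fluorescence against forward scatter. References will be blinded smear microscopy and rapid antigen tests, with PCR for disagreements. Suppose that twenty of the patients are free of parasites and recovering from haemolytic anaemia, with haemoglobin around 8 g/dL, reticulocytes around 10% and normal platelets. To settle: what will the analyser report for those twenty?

It helps to follow these patients' cells through each step. Fresh EDTA blood should cause little trouble, provided it is mixed well and not left standing. The permeabilising reagent, though, opens uninfected cells too, and young red cells tend to resist lysis differently from mature ones, so they can retain material and give different forward scatter. The dye then binds nucleic acid regardless of whose it is. Reticulocytes contain RNA, and brisk recovery from haemolysis releases especially RNA-rich ones, sometimes alongside nucleated red cells and cells with Howell–Jolly bodies. Those DNA remnants can look much like a small parasite to a fluorescence detector.

The numbers are unfavourable. At 8 g/dL, your patients will have roughly 2.5–3 million red cells/µL, giving 250,000–300,000 reticulocytes/µL, several times the usual number and skewed towards the brightest forms. The reagent and gating cope with ordinary reticulocytes, but the detection limit is only tens of infected cells per microlitre. About one reticulocyte in ten thousand entering the parasite region would be enough to matter, and a continuous tail of events would obscure the boundary the software needs. Platelets also contain RNA, but with normal counts they are a much smaller concern. Daily controls won't reproduce this blood, and duplicates will simply repeat the interference.

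I would not expect twenty clean negatives. A substantial share, possibly most, will probably be flagged as an abnormal scattergram with an indeterminate result, and some may show a spurious infected-cell count or be called positive. The exact split depends on reticulocyte maturity and the software, so it needs testing. Their smears, antigen tests and PCR should be negative. Keep indeterminate results as a separate category in your analysis, record reticulocyte counts, inspect the scattergrams, and send flagged or positive samples from these patients for microscopy or PCR before calling them malaria.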